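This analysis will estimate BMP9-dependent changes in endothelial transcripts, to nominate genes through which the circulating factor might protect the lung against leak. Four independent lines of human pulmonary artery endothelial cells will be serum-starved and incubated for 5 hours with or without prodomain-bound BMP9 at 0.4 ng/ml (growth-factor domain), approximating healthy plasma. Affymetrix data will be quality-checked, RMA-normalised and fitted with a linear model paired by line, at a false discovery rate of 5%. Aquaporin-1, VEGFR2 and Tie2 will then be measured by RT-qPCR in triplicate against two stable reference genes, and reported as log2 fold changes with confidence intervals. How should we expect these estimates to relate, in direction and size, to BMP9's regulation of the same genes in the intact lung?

The straightforward reading is that a transcript moved by BMP9 in these cultures is likely to be pushed the same way by circulating BMP9 in the lung. The cells are human pulmonary endothelium, the ligand is in its circulating form at a physiological concentration, and five hours favours early responses over remodelling. Pairing by line removes baseline differences between donors.

Leak occurs mainly in microvessels, however, and these cells come from a large artery. For that to overturn the reading, microvascular cells would have to lack the signalling pathway or connect it to the same genes in the opposite sense. At 0.4 ng/ml, BMP9 acts through the high-affinity receptor ALK1, with type II receptors such as BMPR2 and the co-receptor endoglin, to activate SMAD1/5. Lung capillaries express this machinery abundantly, and they also express aquaporin-1, VEGFR2 and Tie2. Differences in baseline expression and chromatin could strengthen or weaken individual responses, but give little reason to expect widespread reversal. Arterial cells are therefore a reasonable source of candidates.

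Size will transfer less well. We are comparing starved, static cells with and without ligand, whereas lung endothelium experiences continuous BMP9, flow and signals from neighbouring cells. A partial fall in plasma BMP9 may well produce a smaller change than our all-or-none comparison. The confidence intervals will describe uncertainty across cultured lines, with the PCR triplicates averaged to give four biological replicates.

We will therefore take direction as the working prediction for the lung and report magnitude as specific to culture. Genes induced here should tend to fall when circulating BMP9 is lost, and repressed genes should tend to rise. Those changing consistently across lines, with RT-qPCR agreement for the three selected transcripts, will be nominated for functional tests of barrier protection.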